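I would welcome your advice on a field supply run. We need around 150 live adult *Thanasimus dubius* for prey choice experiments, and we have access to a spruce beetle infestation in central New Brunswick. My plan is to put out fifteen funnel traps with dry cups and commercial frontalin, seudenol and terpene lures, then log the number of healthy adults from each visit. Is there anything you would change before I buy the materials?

Your bait suits the job. I would suggest changing it if spruce beetles were the animals you wanted, since in infested New Brunswick stands MCOL, seudenol and spruce terpenes catch several times as many of them. You are collecting their predator, though, and for *T. dubius* the ranking reverses. The Atlantic lure you describe catches several times as many as that blend, so its smaller bark beetle catch is no loss to you.

Put one lure on each trap while the adults are flying. Make sure the cups drain, and add crumpled paper to give the insects shelter. Visit daily if you can, because heat and crowding will cost you live animals. Confirm the species, move each clerid into its own ventilated vial, and carry the vials back in a cool box. Record healthy adults per trap-day so that you can judge how much longer to trap, and collect some spares to cover deaths in holding.

Buy the frontalin lures for all fifteen traps as planned.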